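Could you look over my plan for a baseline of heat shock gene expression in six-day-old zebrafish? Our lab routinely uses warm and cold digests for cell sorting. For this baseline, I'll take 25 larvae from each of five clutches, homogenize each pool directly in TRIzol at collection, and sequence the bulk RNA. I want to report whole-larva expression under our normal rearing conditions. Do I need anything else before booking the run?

Your design is sufficient. Heat shock RNA becomes hard to interpret when cells remain alive through a digest. Warm dissociation induces stress genes in larvae, and heat shock transcription continues during digestion on ice, so even matching results from those preparations need checking against intact tissue.

Your larvae will be homogenized directly in TRIzol, which stops transcription as it lyses the cells. There is no live digestion during which a dissociation response could develop. These samples already are the intact reference, and labeling new RNA would add nothing to your question.

Collect the five pools at the same time of day, keep them at their rearing temperature until collection, and homogenize each promptly and completely. Check RNA integrity and prepare the libraries in one batch. Then normalize the counts as usual, treating each clutch as a biological replicate and showing the variation among them.

Book the run, and report the heat shock transcripts you measure as whole-larva baseline expression.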